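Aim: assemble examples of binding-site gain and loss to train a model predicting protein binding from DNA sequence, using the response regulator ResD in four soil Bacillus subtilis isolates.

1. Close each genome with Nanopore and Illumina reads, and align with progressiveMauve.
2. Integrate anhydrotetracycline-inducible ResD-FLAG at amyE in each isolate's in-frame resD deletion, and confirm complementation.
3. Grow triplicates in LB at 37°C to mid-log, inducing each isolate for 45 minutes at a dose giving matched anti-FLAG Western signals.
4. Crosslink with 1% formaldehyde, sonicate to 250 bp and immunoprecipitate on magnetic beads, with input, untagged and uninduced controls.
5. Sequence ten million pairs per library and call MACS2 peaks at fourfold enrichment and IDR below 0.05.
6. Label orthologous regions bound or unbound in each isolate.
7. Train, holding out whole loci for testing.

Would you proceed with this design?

For these labels to teach sequence recognition, a change from bound to unbound must mainly reflect a change in the local DNA. Closed genomes and alignment limit false losses from missing or mismapped regions. Complementation addresses damage from the FLAG tag, the in-frame deletion should preserve downstream resE, and input and untagged controls cover most background enrichment. Holding out whole loci keeps nearly identical orthologues from leaking into the test set.

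Matching Western signals, however, equalises binding activity only when protein abundance determines that activity. This is reasonable for a constitutively active factor, but ResD is a response regulator whose occupancy at many promoters depends on phosphorylation by ResE, particularly under oxygen limitation. An anti-FLAG blot counts both forms together. In aerated mid-log LB, activation is likely to be partial and sensitive to oxygen consumption. Soil isolates can differ in respiration, clumping and ResE signalling, so equal amounts of ResD could conceal quite different active fractions.

Induction might drive some binding by unphosphorylated protein, and ResD has aerobic functions, so peaks would probably still appear. That would not make them comparable. Findings on this effect are mixed across laboratories, but an isolate with weaker activation could fall below fourfold enrichment at many intact sites, producing apparent losses even where the sequence is identical. Such differences would reproduce across triplicates and survive IDR filtering. Complementation shows that the protein can work, without establishing its state at harvest. The model would then be trained to explain physiological differences using irrelevant sequence variation.

The design should proceed with two changes. First, harvest under a defined activating condition, such as a controlled anaerobic shift with nitrate, matching protein levels there. Second, before sequencing, confirm comparable activation using Phos-tag blots supported by ChIP-qPCR at known targets with identical sequences in all four isolates. Unequal activation is a credible and substantial risk to the labels, although its size in these particular isolates cannot be predicted with confidence from the information given.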